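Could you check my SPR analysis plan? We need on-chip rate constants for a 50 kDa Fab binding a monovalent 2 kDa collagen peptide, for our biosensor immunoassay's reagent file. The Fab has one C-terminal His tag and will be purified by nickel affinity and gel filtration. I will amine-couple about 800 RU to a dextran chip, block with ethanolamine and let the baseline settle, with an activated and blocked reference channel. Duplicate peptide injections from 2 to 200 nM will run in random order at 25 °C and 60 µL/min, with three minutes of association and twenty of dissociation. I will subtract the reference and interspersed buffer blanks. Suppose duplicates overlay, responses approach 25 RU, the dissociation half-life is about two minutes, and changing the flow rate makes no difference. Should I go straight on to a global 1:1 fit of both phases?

Your response size is a useful first check on the model. A 2 kDa peptide binding one site on 800 RU of a 50 kDa Fab should give at most about 32 RU. Approaching 25 RU implies roughly 80% activity, which is reasonable after amine coupling and gives no hint of aggregates or substantial nonspecific binding. The signal is modest, but reference and blank subtraction should leave it well above the noise.

Could the surface be distorting the rates? Loading more Fab gives more signal, but it can also deplete peptide near the surface and recapture molecules as they leave, slowing both apparent rates. Those transport effects should generally change with flow, and yours do not. Avidity has no evident source, since both partners are monovalent and gel filtration removes Fab aggregates. The His tag is not holding the Fab on the chip, so tag slippage cannot masquerade as dissociation.

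The timing also works. A two-minute half-life corresponds to an off-rate of about 0.006 per second, and twenty minutes allows ten half-lives, leaving about 0.1% of the bound peptide before the next injection. Three minutes of association will produce curvature even at the lowest concentration, and a kinetic fit does not need every curve to reach equilibrium. Overlaying duplicates in random order argue against both carryover and a deteriorating surface.

Random coupling could leave some Fab molecules binding differently from others, or differently from Fab in solution. Nothing you describe suggests distinct populations, however, and you want on-chip constants, so rebuilding the assay around oriented capture would add work without answering a demonstrated problem.

Yes, go straight on to the global 1:1 fit of both phases, sharing the on-rate, off-rate and maximum response across concentrations. Look over the residuals for systematic curvature as you normally would, and file the constants with the coupling chemistry, buffer and temperature. I am fairly confident that the simple model will describe these data well.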